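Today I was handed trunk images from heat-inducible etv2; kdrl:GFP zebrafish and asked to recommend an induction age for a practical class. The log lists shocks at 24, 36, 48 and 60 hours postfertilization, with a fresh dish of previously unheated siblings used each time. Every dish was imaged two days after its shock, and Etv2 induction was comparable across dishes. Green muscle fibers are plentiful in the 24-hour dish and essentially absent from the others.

Those four times would worry me if the same embryos had received them all. Repeatedly inducing this normally short-lived factor erases the ectopic reporter that one pulse produces in fish, although human cultures can convert under continuous induction. But each dish here was heated only once, so no exposure accumulated.

I can read this as an ordinary age series. I will count ectopic fibers over the same somites and plot them against age at induction. The pattern fits fast muscle losing competence after about 30 hours, so I will recommend 24 hours.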